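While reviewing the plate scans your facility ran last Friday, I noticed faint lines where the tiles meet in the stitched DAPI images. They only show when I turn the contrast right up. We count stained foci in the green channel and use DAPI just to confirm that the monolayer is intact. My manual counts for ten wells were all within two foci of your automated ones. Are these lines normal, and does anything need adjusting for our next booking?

Yes, faint lines like that are normal in stitched images, and nothing needs adjusting for your next booking. Illumination falls off slightly toward the edges of each field, so there is a small change in background brightness where tiles meet. Turning the contrast right up stretches that difference until it becomes visible. It often shows best in DAPI because a full monolayer gives signal across the entire image.

The lines won't interfere with judging whether the monolayer is intact, since real damage appears as patches of missing nuclei. Your measurement comes from the green channel, and agreement within two foci across ten wells is good evidence that the automated counting is working properly. You can use Friday's counts as they are, and keeping the same acquisition and analysis settings will make the next run easy to compare.

It would only be worth another look if the seams became obvious at normal contrast, nuclei or foci appeared doubled at the joins, or you started measuring fluorescence intensity. For intensity work or a publication image, ask us about flat-field correction, which usually evens out the shading.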